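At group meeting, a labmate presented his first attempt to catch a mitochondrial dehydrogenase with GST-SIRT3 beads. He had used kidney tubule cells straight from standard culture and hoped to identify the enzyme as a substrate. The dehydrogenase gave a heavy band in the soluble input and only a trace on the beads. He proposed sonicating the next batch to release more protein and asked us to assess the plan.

An ordinary input blot counts acylated and deacylated molecules together, whereas a sirtuin may grip only the acylated ones well. His cells could have removed the modification long before lysis, in which case neither sonication nor inhibitor in the buffer would recover it. He should instead incubate growing cells with nicotinamide, beginning with 10 mM for 24 hours and adjusting for survival and dehydrogenase acylation. Vehicle-treated dishes should be processed alongside, with each bead signal normalized to its own input. Stronger capture would justify testing directly whether SIRT3 deacylates the protein.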